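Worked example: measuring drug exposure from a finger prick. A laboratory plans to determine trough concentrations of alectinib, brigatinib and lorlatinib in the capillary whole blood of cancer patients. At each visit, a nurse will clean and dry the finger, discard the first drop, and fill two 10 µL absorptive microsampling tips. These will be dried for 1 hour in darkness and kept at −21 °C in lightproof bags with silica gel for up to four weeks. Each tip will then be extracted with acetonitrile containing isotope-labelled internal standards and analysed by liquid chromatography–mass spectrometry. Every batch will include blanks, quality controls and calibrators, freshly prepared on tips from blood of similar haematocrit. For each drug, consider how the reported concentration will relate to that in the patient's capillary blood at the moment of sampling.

A drug molecule begins either bound to plasma protein, associated with a blood cell or free in solution. Cleaning the finger and discarding the first drop limit tablet residue and tissue fluid, and the tip then takes up a fixed volume of whole blood. Any movement between cells and plasma afterwards is immaterial, because both are extracted together.

The molecule spends the next hour in drying blood, where it has its best opportunity to react. However, these drugs are cleared mainly by hepatic enzymes, and none has a readily hydrolysed ester or similarly fragile group. Darkness protects against photochemistry, and the silica gel removes remaining moisture. It then waits up to four weeks, dry, dark and at −21 °C. Fresh calibrators would not correct for loss during this wait, but a 15% loss would require a half-life of only about four months under those conditions, which is implausibly short for these compounds. Metabolites are likewise unlikely to revert to parent drug in meaningful amounts.

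At extraction, the molecule must leave a dried protein matrix, whereas its labelled standard arrives already dissolved. The standard therefore corrects for later losses and ion suppression, but not for incomplete release. Calibrators prepared on tips at similar haematocrit undergo the same incomplete release, so bias would arise only if ageing changed recovery. Cold, dry storage should keep that change small, and stored quality controls in routine validation would confirm it.

For alectinib, brigatinib and lorlatinib alike, the reported value should match the capillary whole-blood concentration at sampling within ordinary assay error, roughly 15%, with no important downward bias from storage. These remain whole-blood values, so comparison with plasma trough targets requires a separate conversion for each drug.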